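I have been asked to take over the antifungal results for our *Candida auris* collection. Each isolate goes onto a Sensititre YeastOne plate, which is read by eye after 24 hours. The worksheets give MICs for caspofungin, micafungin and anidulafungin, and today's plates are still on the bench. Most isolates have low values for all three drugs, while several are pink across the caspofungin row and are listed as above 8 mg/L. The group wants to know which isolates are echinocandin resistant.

The caspofungin rows with no color change are what catch my attention. An *FKS1* mutant gives that picture, but so can a wild type whose inhibited cells still metabolize enough to turn the dye pink. Counting them all as resistant could inflate our total.

I will put those plates over a magnifying mirror and compare each well bottom with the drug-free control. The MIC is the lowest concentration where growth is roughly halved, however pink the liquid. Only rows without such a drop keep their off-scale value, and I will mark which endpoint I used. Rows that do change color keep their first purple or blue well.

Caspofungin cannot answer the group's question alone. I will read micafungin and anidulafungin by color, since judging them by growth makes resistant isolates easier to miss, and refer anything above 0.25 mg/L in either for *FKS1* sequencing.

That cutoff is only a screen, and the off-label growth reading has thin support. I will check both against sequenced isolates and reference microdilution before we rely on them.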